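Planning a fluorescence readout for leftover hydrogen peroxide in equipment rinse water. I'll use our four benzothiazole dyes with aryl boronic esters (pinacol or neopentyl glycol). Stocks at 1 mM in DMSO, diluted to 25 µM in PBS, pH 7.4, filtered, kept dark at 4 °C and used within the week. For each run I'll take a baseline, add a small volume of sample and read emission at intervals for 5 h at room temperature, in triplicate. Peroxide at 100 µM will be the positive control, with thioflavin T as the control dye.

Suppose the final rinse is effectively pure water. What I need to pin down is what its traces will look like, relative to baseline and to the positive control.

Peroxide converts each aryl boronate to a phenol, changing its emission. Could buffer alone do that over 5 h? The esters do hydrolyse in PBS, but this should largely settle before the baseline, and the resulting boronic acids still respond to peroxide. Making the phenol requires oxidation, which is very slow in air at pH 7.4, particularly during cold, dark storage. Pure water adds no further oxidant.

The rinse traces should therefore stay essentially flat at baseline, apart from a small dilution step and reading noise. The 100 µM control, a fourfold excess over dye, should move progressively away from baseline over tens of minutes to hours. Thioflavin T should stay flat with either addition.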